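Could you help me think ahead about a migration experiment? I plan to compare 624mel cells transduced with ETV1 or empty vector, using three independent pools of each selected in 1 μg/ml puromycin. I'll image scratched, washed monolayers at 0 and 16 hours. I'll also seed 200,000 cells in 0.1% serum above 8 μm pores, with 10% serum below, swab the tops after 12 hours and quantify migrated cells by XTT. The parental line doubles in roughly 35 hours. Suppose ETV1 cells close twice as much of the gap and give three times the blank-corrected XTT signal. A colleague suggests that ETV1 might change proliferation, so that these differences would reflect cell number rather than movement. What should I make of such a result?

If I imagine this result turning out to be wrong despite agreement among all three pools, my first suspect is the XTT step. It measures reducing activity, so ETV1 cells could give more signal because each is larger or more metabolically active, and a blank would never show that. However, they would need to be three times as active per cell to explain the whole difference. A modest change is plausible, but threefold seems unlikely, and it would leave the faster scratch closure unexplained.

Next I'll put numbers on your colleague's suggestion. With a 35-hour doubling time, control cells increase roughly 1.27-fold in 12 hours and 1.37-fold in 16. To triple the transwell signal by division alone, ETV1 cells would have to increase about 3.8-fold in 12 hours, doubling every six hours or so. That isn't credible for melanoma cells. Even a generous acceleration to a 20-hour cycle would yield only about 20% more cells than controls in the transwell and 27% more in the scratch, where crowding also restrains division. That could add a little to closure, but is very unlikely to double it.

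I would therefore read the result as ETV1 increasing migration in 624mel cells, supported by two assays with different readouts. Proliferation could modestly inflate the effect, but these incubations are too short for it to be the explanation. If I wanted to quote the threefold figure as a cell count, I would run XTT on equal numbers of each cell type alongside.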